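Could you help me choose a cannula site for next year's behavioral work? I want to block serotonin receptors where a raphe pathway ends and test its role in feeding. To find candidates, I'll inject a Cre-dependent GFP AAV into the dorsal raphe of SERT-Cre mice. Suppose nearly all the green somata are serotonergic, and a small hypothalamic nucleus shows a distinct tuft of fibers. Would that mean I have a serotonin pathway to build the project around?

You would know that labeled cells project there. Your drug experiment depends on those particular axons being serotonergic, and the somata can't establish that, because a small minority of cells could supply the whole tuft.

Cre-dependent vectors can express without Cre. With lox-stop-lox vectors in the SERT-Cre raphe, roughly 1–10% of GFP axons in the medial forebrain bundle lack serotonergic staining. Leak into long-range neurons probably contributes, though some may be weakly stained serotonin axons. That range doesn't tell you the proportion in your nucleus, so do the following before ordering cannulas.

First, and most importantly, co-stain each candidate target. Incubate sections for 48 hours at 4°C with chicken anti-GFP at 1:1,000 and either goat anti-SERT or rabbit anti-serotonin at 1:5,000.

Next, collect confocal stacks with a 63×/1.4 objective at one Airy unit. Accept a fiber only if the marker follows it through successive planes, since an unrelated serotonin axon may cross it in one image. Check that nearby serotonin axons stain at the same depth, and tally GFP-only fibers separately as unconfirmed.

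Alongside your mapping animals, inject several Cre-negative mice, matching lot, dose, site, survival time and staining. Include fluorescent beads to verify placement, then inspect the injection site, tract and targets. Long GFP axons in these mice mean that leak can contaminate the fields they reach. If well-placed injections consistently give only local labeling or none, leak is unlikely to affect your hypothalamic target, and marker-negative axons there point to weak staining or off-target Cre.

If the tuft's own axons carry the marker, go ahead with that site. If they don't, put your cannulas in a field where they do.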